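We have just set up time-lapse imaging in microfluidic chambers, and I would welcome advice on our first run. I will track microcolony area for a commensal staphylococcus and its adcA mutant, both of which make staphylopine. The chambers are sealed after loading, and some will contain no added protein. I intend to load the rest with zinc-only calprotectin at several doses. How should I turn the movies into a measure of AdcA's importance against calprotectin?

Change the protein before you film, and load wild-type calprotectin. Your variant leaves manganese and iron loose in the chamber, where they are thought to frustrate zinc capture through staphylopine. Mutant colonies could therefore stall even if they would keep up under native protein. For each strain, let R be the fold increase in area with protein divided by that without, over the same interval. Plot 1 − R(mutant)/R(parent) against dose. Use spare chambers for the variant to check whether this different metal environment changes the answer in your strain.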